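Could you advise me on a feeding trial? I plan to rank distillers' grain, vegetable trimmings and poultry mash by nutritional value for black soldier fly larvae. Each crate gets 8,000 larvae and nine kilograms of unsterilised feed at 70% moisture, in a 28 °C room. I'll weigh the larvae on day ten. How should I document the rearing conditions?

You are starting a process and leaving it for ten days. Over such a gap, groups can move far apart and converge again, leaving little trace.

Yeast geneticists meet this when probing silenced DNA with an introduced polymerase. Silencing blocks it strongly at first but later leaks, possibly through brief openings, so long exposures understate the protection.

Your passing difference would be temperature. Some wet feeds heat early, probably through microbial activity, while others warm late as larvae grow. An overheated feed could then look less nourishing than it is.

Crates in one room can be over 20 °C apart mid-trial and similar at harvest, so neither the thermostat nor a final reading establishes equal conditions. Measure every crate's core temperature at least daily from setup, check the edges, and note where larvae gather. Weigh a sample daily too, and see whether growth slows during or after heating. If temperature histories differ, describe your ranking as reflecting feed and rearing conditions together.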